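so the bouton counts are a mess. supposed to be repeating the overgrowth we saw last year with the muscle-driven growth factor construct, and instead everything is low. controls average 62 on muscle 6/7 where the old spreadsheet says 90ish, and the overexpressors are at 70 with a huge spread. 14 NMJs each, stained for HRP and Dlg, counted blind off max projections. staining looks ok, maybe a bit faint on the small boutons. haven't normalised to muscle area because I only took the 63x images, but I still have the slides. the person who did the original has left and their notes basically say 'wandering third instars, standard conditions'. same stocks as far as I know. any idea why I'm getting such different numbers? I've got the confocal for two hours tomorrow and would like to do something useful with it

My first bet is that you and your predecessor counted different things. Check the segment, since 6/7 in A2 has substantially more boutons than in A3, and mixing them would also inflate the spread. Next are the faint small boutons: type Is and satellites easily vanish in max projections, and missing satellites could hide the overgrowth. Third is rearing, since crowding gives smaller larvae and cooler temperatures weaken Gal4.

Tonight, look for the old images and recount a few blind. If you get about 62, it's scoring. If you get 90, suspect segment, staining or the animals.

Tomorrow, spend the first 45 minutes at 10x or 20x, getting segment identity and muscle area for the NMJs you've counted. Then reimage three or four per genotype at 63x, with 0.3 to 0.5 µm steps and enough HRP signal to show the smallest boutons, checking that the whole arbor fits. Count through the slices, scoring Ib, Is and satellites separately. Dlg is normally weak around Is boutons, so rely on HRP for those.

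If neither segment, recounting nor area explains it, repeat the cross at 25°C and 29°C with about 50 larvae per vial and fresh antibody, and check the driver with UAS-GFP. With that spread, 70 versus 62 doesn't yet rule out overgrowth.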